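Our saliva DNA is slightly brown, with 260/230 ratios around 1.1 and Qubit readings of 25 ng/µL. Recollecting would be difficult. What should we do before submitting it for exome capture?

Clean up the DNA you have. The colour and low ratio suggest carryover from the saliva or collection buffer, which can inhibit library preparation.

Keep some in reserve and trial one sample first. Spin at 15,000 g for 10 minutes, then mix the supernatant with 1.8 volumes of AMPure XP beads. Wash twice with fresh 80% ethanol, dry briefly and elute in 10 mM Tris, pH 8. Ten minutes at 37°C helps release long DNA. If colour persists, use an inhibitor removal column.

Repeat the Qubit, check integrity, and aim for a 260/280 near 1.8 and 260/230 above 1.5. Facilities often accept 100 to 200 ng, and can pilot a library if purity remains borderline. Tell them it is saliva, since Qubit also counts bacterial DNA.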